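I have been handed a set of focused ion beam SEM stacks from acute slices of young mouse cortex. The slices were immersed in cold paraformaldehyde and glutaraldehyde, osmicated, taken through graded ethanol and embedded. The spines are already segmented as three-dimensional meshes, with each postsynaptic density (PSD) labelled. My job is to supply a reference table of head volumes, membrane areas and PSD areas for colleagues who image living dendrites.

A table exported straight from these meshes could give heads little more than half their native volume. Aldehyde immersion followed by conventional dehydration can shrink heads while leaving PSDs unchanged, perhaps because a protein scaffold holds up better than watery cytoplasm. That happens before imaging, so fine voxels cannot rescue me. Enlarging whole meshes would make PSD areas about 50% too large, and a whole-block shrinkage factor could miss both structures. I need a separate calibration for each.

First, I will split fresh tissue from the same animals between our protocol and high-pressure freezing with freeze-substitution. I must freeze within minutes of dissection and match layer, resin and section orientation.

Next, I will measure head cross-sectional area and curved PSD length in roughly 300 random profiles per condition, recognizing heads by a PSD, an apposed vesicle-filled bouton and no mitochondria.

Then I will find the multiplier k for fixed head areas that minimizes χ² against the frozen distribution. Assuming isotropic shrinkage, S = √k. PSD lengths get their own comparison.

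Finally, I will multiply head diameters by S, membrane areas by S² and volumes by S³. Until I have our own values, I will use 1.22, 1.49 and 1.81, with PSDs at ×1. Necks must not get the head factor, since they can be thinner in frozen tissue.

The rescaled distribution should overlap the frozen one throughout, or one factor is inadequate. I will also compare animals and supply both raw and corrected columns, so colleagues can see which conclusions change.

These checks matter because the starting values rest on limited two-dimensional data from young mouse cortex, and other labs' results are mixed. Perfused adult tissue may need no head correction. I will label the table "near-native", since slicing can swell even the tissue we freeze.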